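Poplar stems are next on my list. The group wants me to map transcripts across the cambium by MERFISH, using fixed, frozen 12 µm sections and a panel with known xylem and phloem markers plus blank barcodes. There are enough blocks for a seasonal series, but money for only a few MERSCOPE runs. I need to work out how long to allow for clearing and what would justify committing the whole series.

If I make transparency my requirement, I could end up rejecting slides that would work. Fixed, frozen 10 µm sections of young wheat inflorescences give good MERFISH data although days of clearing leave them visible, probably because cellulose walls persist. Whether that carries over to poplar stem at 12 µm isn't established, so one run should go to a pilot.

I'll borrow the wheat schedule and mount a few extra sections, since capture can differ between them. Ahead of hybridization, I'll check DAPI-channel autofluorescence, photobleach in 70% ethanol for 3–8 hours, and recheck at the same settings. After hybridization and embedding come one day in clearing buffer with proteinase K at 47 °C and one to four days without enzyme at 37 °C. If background is still high on the run day, I'll bleach 3 hours longer. Then I'll stain with DAPI and PolyT, confirm the nuclei, and image, visible or not.

The test is detections per gene barcode against detections per blank, which recognizes no RNA. If my vascular markers come out far above the blanks, I'll commit the series.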